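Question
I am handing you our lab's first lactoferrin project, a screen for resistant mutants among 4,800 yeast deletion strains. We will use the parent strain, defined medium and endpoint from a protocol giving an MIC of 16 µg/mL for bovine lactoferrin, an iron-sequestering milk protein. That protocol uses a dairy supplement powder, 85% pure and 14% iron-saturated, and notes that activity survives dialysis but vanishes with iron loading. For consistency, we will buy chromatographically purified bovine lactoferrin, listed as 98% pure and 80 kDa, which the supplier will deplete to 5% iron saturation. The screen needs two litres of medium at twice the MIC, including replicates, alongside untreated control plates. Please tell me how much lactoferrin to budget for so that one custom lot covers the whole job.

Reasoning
On paper, two litres at 32 µg/mL takes 64 mg, or about 100 mg with losses. But that MIC belongs to a supplement powder, so let's check whether it should transfer to what we are buying.

If intact lactoferrin simply withholds iron, it should. Purity times unoccupied capacity is 0.73 for the powder and 0.93 for ours, making ours about a quarter stronger. Neither specification threatens the budget on that model.

Does the evidence establish the model, though? Surviving dialysis argues against a small free additive such as citrate or a preservative, so I would drop those. It leaves other milk proteins, large lactoferrin fragments and nicked protein that still holds together. Losing activity with iron sounds more decisive, but cleaved lobes can still bind iron, loading changes the protein's conformation, and added iron can itself help stressed yeast. Neither observation shows that the intact 80 kDa molecule is responsible.

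That matters because, as background knowledge, cleavage of lactoferrin can yield products more antifungal than the parent protein, and a dairy powder may well be partly degraded. Chromatography that selects intact protein could remove the most potent material. The numbers leave room for this too: 16 µg/mL of powder offers only about 0.3 µM of free iron sites. That could starve yeast in a medium with trace iron, but standard yeast nitrogen base contains roughly 1.2 µM.

So I see a real risk that the purer product is much weaker, although I cannot tell you by how much. A modest safety margin would not cover a tenfold shift, and underdosing would make the whole library look resistant.

I would hold off sizing the custom lot. Get a small sample made by the same purification and depletion process, and measure its MIC beside the original powder, using our parent, medium and endpoint, up to about 1 mg/mL. Then order 6 mg for every µg/mL of measured MIC, which includes 50% spare. That means about 100 mg if 16 holds, but about 1.5 g if it comes out at 256.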